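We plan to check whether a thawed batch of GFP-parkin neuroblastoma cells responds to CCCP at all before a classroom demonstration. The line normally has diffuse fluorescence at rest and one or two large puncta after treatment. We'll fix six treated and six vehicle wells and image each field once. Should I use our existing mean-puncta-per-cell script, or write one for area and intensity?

Bleaching is what people tend to raise, but a single exposure per field makes it a minor concern. More relevant is that you'd be counting objects built from many smaller ones, and a group scores as one whatever it contains. Light scattering does this with gene delivery vectors, treating a cluster as one large particle.

In cells like yours, that can conceal partial inhibition, because puncta get smaller and fainter without disappearing. An inhibitor study would need total area and punctum-to-cytoplasm intensity.

But you're asking only whether there is any response. However many mitochondria merge into a punctum, going from none to one or two still raises the count, so merging can't change your answer. Use the existing script, compare mean counts between treated and vehicle wells, and take a clear rise as your yes.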